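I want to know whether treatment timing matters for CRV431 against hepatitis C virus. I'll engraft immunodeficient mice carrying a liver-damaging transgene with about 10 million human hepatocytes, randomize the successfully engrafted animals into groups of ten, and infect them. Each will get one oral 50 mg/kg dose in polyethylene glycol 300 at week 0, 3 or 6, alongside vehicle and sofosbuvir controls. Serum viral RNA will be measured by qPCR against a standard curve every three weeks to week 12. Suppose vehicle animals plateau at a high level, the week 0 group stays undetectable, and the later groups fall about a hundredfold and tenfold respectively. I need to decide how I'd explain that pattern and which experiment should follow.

It helps to picture what the virus meets in each group. At week 0, an incoming genome needs host cyclophilin A, working with NS5A, to build its membrane replication compartments. CRV431 blocks that step while there are few founders, so the infection can die out before the drug clears. By week 3, many hepatocytes already contain working compartments, and by week 6 there are probably more. The drug hinders their replacement, but some genomes can outlast a single exposure and spread again, with no adaptive immunity to stop them.

From the hepatocyte's side, the drug or solvent could be toxic, and fewer host cells would mean less virus. However, graft loss alone would have to remove roughly 90 to 99% of the producing cells to give your declines. That is unlikely after one dose, particularly as the same dose would have to do more damage at week 3 than at week 6. Your vehicle group already covers the polyethylene glycol, and human albumin in the same sera would readily reveal a loss that large.

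Drug levels should also fall over days, while you next sample three weeks later. By then the virus may have passed its lowest point and begun recovering. The tenfold and hundredfold figures therefore reflect suppression plus any regrowth. That limits what they say about initial potency, but the advantage of earlier dosing remains.

I would read this as a real timing effect, in which one dose prevents establishment but only partly suppresses a larger, established infection. Next, compare single and daily dosing begun at weeks 3 and 6, with vehicle controls. Measure viral RNA before dosing, at about days 1, 3 and 7, and weekly through withdrawal, alongside drug levels, human albumin and terminal liver viral RNA. Similar initial falls, with repeated dosing closing the later gap, would show that exposure duration was limiting.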